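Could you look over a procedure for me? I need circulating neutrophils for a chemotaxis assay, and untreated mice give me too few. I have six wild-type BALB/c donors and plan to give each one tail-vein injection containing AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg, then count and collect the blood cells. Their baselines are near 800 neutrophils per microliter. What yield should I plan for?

Split that injection first. Given simultaneously, those doses can rapidly kill even wild-type mice. Inject AMD3100, wait 20 minutes, and then give intravenous CXCL1, a schedule that has been tolerated.

The effects are roughly additive, so plan for 10 to 14 times baseline, or about 8,000 to 11,000 cells per microliter before purification. That is at most about double what either agent provides.

Evidence for the danger is thin, comes mainly from irradiated C57BL/6 mice, and varies between labs. Try the staggered schedule in two donors, watching continuously with humane endpoints agreed beforehand.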